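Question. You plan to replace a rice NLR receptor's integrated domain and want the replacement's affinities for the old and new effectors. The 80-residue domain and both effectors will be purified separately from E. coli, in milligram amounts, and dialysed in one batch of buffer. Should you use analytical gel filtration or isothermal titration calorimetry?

Model answer. Heat from mismatched buffers is the usual worry, but the shared dialysis deals with that.

Testing an old effector after a swap also raises the possibility of a second contact supplying the signal. In co-immunoprecipitation, the rest of an NLR can retain that effector without activation, which is why those experiments need a domain-deleted receptor. This requires the rest of the receptor to be present. These samples contain only the isolated domain and an effector, so a deletion control would add nothing.

Choose calorimetry, because routine gel filtration reveals complexes without giving affinities. Titrate each effector into the domain, subtract the heat of dilution, and fit replicate curves to obtain a dissociation constant wherever binding is detectable.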